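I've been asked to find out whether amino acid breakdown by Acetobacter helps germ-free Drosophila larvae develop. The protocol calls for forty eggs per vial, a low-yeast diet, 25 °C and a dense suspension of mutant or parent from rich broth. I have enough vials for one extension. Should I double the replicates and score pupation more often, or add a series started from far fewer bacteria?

What strikes me is that the test material arrives already well provisioned. Anything living on imported stocks can appear independent of a supply it really needs. A shortened DNA-unwinding enzyme can work without added ATP, for instance, probably because it brings bound fuel through purification.

Here the imported stocks would be nutrients in the bacteria. They could feed the larvae whichever strain I add, and I'd underrate the pathway. Closer scoring wouldn't remove them.

In mosquito larvae, 10⁸ CFU/mL hides fatty acid degradation defects that appear at about 10³, probably for this reason. For flies and amino acids that's only a suspicion, so I'll choose the second series and test it. I'll wash the cells and compare both strains at the usual dose and near 10³ CFU/mL, going higher if the parent can't support development. I'll also count bacteria in food and larvae. A deficit confined to the small inoculum, with normal growth and colonisation, would indicate masking.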